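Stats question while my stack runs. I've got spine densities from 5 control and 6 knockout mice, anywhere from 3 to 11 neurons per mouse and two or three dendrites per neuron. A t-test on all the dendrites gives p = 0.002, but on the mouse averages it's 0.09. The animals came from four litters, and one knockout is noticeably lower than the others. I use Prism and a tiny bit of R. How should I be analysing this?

Use a mixed model, with dendrites nested in neurons and neurons in mice. The p = 0.002 isn't valid because it treats dendrites from one animal as independent. Your test on mouse averages is legitimate, and the mixed model will probably land nearer 0.09.

In R, make one row per dendrite, give every mouse and neuron a unique ID, load lmerTest and run:

fit <- lmer(density ~ genotype + (1|litter) + (1|mouse) + (1|neuron), data = d)

Then use summary(fit, ddf = "Kenward-Roger"), which needs pbkrtest installed. Four litters give a poor variance estimate, so if litters contain both genotypes, I'd replace (1|litter) with factor(litter). If each holds just one genotype, litter is effectively your replicate and the evidence is weaker. In Prism, average the dendrites for each neuron and run a nested t-test with one subcolumn per mouse, which handles unequal numbers but ignores litter.

Keep the low knockout unless you find an independent technical fault, such as poor perfusion or dim labelling. Recheck its genotype, and show the result with and without it as a sensitivity check.

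Plot neurons faintly behind the mouse means, and report the difference with its 95% confidence interval. For now, the result is suggestive but inconclusive. More mice will help far more than more dendrites, so fix the next cohort's size in advance with a power calculation.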